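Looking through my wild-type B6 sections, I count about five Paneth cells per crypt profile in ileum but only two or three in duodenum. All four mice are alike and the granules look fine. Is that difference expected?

Yes, that's expected. Paneth cells become more numerous from duodenum to ileum in the mouse, and two or three per crypt profile proximally against about five distally is reasonable for B6. With four mice alike and normal granules, there's nothing to chase.

Just compare like regions in any experiment, taking tissue at a fixed distance from the pylorus or ileocecal junction. Count 30 to 50 crypts per region, using only those cut lengthwise through the base, and treat each mouse's mean as one data point.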